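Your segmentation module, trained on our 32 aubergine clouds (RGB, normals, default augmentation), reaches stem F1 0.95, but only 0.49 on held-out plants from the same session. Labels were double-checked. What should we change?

That gap looks like overfitting: with checked labels and a shared session, the likeliest explanation is that the model has memorised your 32 plants. I'd strengthen augmentation first. Check what the defaults include, and aim for full rotation about the vertical, fresh subsampling and much stronger jitter, which probably hinders memorising positions. Try unclipped Gaussian noise on training coordinates only, with standard deviations of 0, 2, 4, 8 and 12% of plant height, computing normals beforehand. Even clouds that look ruined may train better, so let validation decide.

Then try scaling from 0.8 to 1.2, tilts of about 10 degrees and removal of random patches, transforming normals to match. Vary brightness and blank the RGB in about a fifth of samples, since colour is an easy shortcut. Keep the checkpoint with the best validation stem F1.

Before retraining, run a few training plants through the exact pipeline used for the held-out ones. If their scores collapse too, fix the mismatch in sampling, normalisation or evaluation mode. Then score the held-out plants individually. A general drop supports overfitting, whereas a few failures suggest flipped normals or plant shapes missing from training.

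Compare the stronger augmentation with a run without RGB, using four folds split by plant, because one small split is noisy. Heavy jitter may rely on colour, so test it separately from blanking or removing RGB. If geometry alone does better, leave colour out.

Should the gap persist, fine-tune pretrained weights or use a smaller network, and add about ten plants resembling the failures. Correcting predictions is usually quicker than labelling afresh. Keep some plants untouched for the final score.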